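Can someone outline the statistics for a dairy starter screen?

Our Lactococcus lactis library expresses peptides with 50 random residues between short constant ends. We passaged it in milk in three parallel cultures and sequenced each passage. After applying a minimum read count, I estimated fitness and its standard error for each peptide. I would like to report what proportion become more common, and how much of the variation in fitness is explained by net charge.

The usual analysis treats every distinct peptide as an independent observation, which fails when some are near-copies produced during cloning or propagation. They can pass your read minimum in all three cultures. One family can supply around a fifth of the sequences, shifting the proportion, narrowing intervals and dominating the charge regression. Evidence on how typical that is remains thin, so measure it in your library.

1. Count mismatched residues for every pair, including the constant ends. Use edit distance for unequal lengths.

2. Plot a histogram. Unrelated pairs should lie near L(1 − Σp²), where L is the number of random positions and p runs over residue frequencies. For you that is about 47, with relatives near zero.

3. Cluster by single linkage, joining any two peptides within a cutoff. Vary the cutoff and choose one on a plateau of unchanged membership. If none appears, examine alignments and show how the results depend on your choice.

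4. List family sizes and the number of apparent hits in the largest. If there are only singletons, analyze by sequence as usual.

5. Count each family once, which is the change that matters most. Select its member with the greatest weight w = 1/SE², without regard to fitness. Divide significantly rising representatives by total families and calculate the binomial interval from those numbers. Give the sequence total too.

6. Regress fitness on charge with a random effect for family. For an interpretable R², reduce each family's fitness and charge to weighted means, Σwx/Σw, and fit with weights Σw. Having many singletons shrinks mixed-model residuals, so verify your conclusion using one representative per family.

Your proportion applies to detectable families only. Harmful peptides may have dropped below the read minimum, even before your first sample, and clustering does not repair that. Also, rising means beating the population mean, which a peptide can do just by being harmless.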